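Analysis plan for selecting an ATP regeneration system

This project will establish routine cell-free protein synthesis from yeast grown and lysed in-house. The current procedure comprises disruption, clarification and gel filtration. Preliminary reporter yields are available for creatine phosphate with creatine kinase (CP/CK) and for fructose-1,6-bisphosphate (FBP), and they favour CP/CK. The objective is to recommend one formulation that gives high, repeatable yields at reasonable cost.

FBP will not be excluded until it has been tested in lysate made without gel filtration or dialysis. These treatments probably deplete small molecules required for glycolysis, on which FBP depends and CP/CK does not. In Pichia, omitting them can reverse the ranking and leave FBP about twofold ahead. The evidence is limited and does not establish an advantage in other yeasts, so the effect will be measured directly.

Washed cells will be resuspended at 1 mL per gram in 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors. Cold disruption with 0.5 mm zirconia beads will start at two 15-second cycles. Clarification will use 1,500 g for five minutes and then 8,000 g for ten. One fraction will be desalted and the other left crude.

The primary analysis will cross both fractions with both sources, initially at 20 mM and 35% lysate. A common reporter will be used and no-template background subtracted. The ratio of FBP yield to CP/CK yield will be reported for each fraction, because pooling could conceal a reversal. Desalted lysate supplemented with NAD and phosphate will not stand in for crude lysate, as supplementation appears insufficient.

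A triplicate eight-condition factorial in crude lysate will assess the presence or absence of 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate. Since NAD may lower output, only beneficial additives will be retained.

A central composite design will then model FBP, magnesium, buffer, potassium and nucleotides, including squared and pairwise interaction terms. The initial formulation will contain 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates and 0.1 mM amino acids. CP/CK will undergo separate optimisation.

Models will be assessed by lack of fit and predicted R², and their optima confirmed in independent lysates. Crude lysate with FBP will be recommended if it matches or exceeds the best CP/CK condition. Applications requiring desalting will default to CP/CK.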